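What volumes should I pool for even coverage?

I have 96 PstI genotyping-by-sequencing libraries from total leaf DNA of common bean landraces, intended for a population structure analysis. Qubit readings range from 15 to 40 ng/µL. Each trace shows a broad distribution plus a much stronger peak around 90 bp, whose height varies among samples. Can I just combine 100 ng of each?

Equal masses would give uneven coverage, because Qubit also counts that useless short product. Although it looks like primer dimer, it probably arises from Illumina primers partially annealing to mitochondrial DNA.

Remake the libraries from nuclei pelleted out of buffer containing 0.5% Triton X-100 (200 g, 10 minutes), discarding the organelle DNA in the supernatant. Use two-step PCR, annealing and extending at 72°C. The mechanism is inferred, so verify on unselected traces that the peak has dropped. Then pool equal molar amounts of the 200 to 500 bp fraction.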